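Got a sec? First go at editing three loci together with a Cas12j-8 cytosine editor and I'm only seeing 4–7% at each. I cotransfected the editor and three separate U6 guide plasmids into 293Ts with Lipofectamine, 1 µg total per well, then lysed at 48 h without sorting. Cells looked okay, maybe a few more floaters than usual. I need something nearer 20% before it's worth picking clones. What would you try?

I'd harvest later and enrich for transfected cells first. An unsorted 48-hour lysate catches editing early and includes cells that never received the editor.

1. Sort the brightest 20–30% at 48 hours and harvest on day four or five. If the editor has no marker, add about 50 ng of GFP plasmid.
2. Favor the editor at about 3:1 by mass over the combined guides. Assuming 24-wells, try 450 ng editor plus 50 ng of each guide at 70–80% confluence. The lower total should also reduce floaters.
3. Check that you have an engineered, enhanced Cas12j-8 editor, as the original is weak even with single guides.
4. Put all three guides on one plasmid, as a repeat-spacer array or separate U6 cassettes, so they arrive together, though this may not raise editing per site. The array is easier to clone, and the enhanced editor can use it in 293Ts without tRNAs or ribozymes, but check it against the singles and your current mixture.

On the same plate, run each guide alone and keep an unsorted triple sample. A big gain from sorting points to delivery, while good singles and a poor triple suggest guide dilution or competition. If singles stay low after sorting, try new spacers with the C better placed in the window, or a Cas9 cytosine editor where PAMs allow.

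Even at 20% per site, fully edited triple clones will be rare, so retransfect the sorted pool before picking.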